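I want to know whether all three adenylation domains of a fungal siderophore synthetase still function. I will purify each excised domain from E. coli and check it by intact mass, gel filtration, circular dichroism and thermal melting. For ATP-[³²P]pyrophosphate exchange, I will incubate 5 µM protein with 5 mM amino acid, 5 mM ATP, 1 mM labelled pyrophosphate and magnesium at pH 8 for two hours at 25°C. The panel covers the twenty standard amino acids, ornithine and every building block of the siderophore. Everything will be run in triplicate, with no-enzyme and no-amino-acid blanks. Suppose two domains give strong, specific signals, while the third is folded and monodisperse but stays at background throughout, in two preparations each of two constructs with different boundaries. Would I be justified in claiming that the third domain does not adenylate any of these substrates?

Your two active domains show that the label, reagents and detection work. Correct mass, folding and monodispersity make a grossly damaged third protein unlikely, and repeating the result with different boundaries reduces the chance of an unlucky truncation. The panel includes the siderophore's actual building blocks, so you have not overlooked a modified precursor in favour of its parent amino acid. With 5 µM enzyme, millimolar substrates and two hours, even quite slow exchange should register.

What has to happen for label to reach ATP, though? The domain must form the aminoacyl adenylate, release pyrophosphate, bind labelled pyrophosphate and run the reaction backwards. Your signal depends on repeated passage in both directions, whereas your claim concerns only the forward one. In the intact synthetase, the adenylate goes on to the carrier domain's thiol, so there is no need for the reverse step to be efficient.

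A domain that forms its adenylate and then closes around it, or rebinds pyrophosphate poorly, could therefore be functional and almost silent in your assay. With no carrier domain to accept the amino acid, each molecule would react once and wait. It would look well folded, and every preparation of both constructs would behave alike. The other two domains cannot exclude this, because reversibility is a property of each active site. You would then report a dead domain and perhaps propose that another is used twice, when all three work.

True inactivity remains quite plausible, and may be the likelier explanation, but these data do not separate the two. Adenylate formation can be observed directly with ATP labelled at the alpha phosphate, followed by an acid quench and thin-layer chromatography. At your enzyme concentration, with ATP lowered to keep the specific activity high, a single turnover should be detectable.

For now, I would claim only that the excised domain supports no detectable exchange. Run that direct assay with pyrophosphatase and an active domain alongside, and say that the isolated domain does not adenylate these substrates only if it is negative there too.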